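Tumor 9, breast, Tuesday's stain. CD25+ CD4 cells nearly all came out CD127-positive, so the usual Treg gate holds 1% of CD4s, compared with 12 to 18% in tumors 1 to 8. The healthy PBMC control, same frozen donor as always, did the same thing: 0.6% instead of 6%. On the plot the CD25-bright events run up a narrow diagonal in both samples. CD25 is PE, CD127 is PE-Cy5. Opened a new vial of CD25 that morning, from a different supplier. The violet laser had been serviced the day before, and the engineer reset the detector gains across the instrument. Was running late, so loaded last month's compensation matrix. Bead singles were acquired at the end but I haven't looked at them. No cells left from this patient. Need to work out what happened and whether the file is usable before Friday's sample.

This is almost certainly undercompensation of PE into PE-Cy5, and the file should be usable. Last month's matrix no longer fits the reset gains, so the brighter a cell is for CD25, the more CD127 it appears to have. That explains the narrow diagonal and the PBMC control failing too. The new CD25 could exaggerate the error if it's brighter, but PE has essentially the same spectrum from any supplier.

First I'll apply the old matrix to Tuesday's PE beads, where the positives should sit above the negatives in PE-Cy5 if I'm right. Then I'll check that the singles were acquired at the same gains as the samples, are on scale and are at least as bright as the cells, and recalculate the whole matrix, since other channels will be off too. The PBMC control gets it first. If the diagonal disappears and Tregs return to about 6%, I'll apply it unchanged to tumor 9, redrawing the gates on the control because the intensities will have shifted.

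If the beads are unusable, I can run fresh singles at Tuesday's gains, using the same CD127 vial because tandems vary. If good compensation still leaves the control wrong, I'll stain donor PBMCs with old and new CD25 side by side, plus a CD127 FMO, and check the new vial's clone, conjugate and concentration. The one thing I can't repair is saturation, so I'll look for events piled at the top of the uncompensated PE and PE-Cy5 axes. If the control can't be recovered, I'll drop tumor 9's Treg frequency and keep whichever populations still check out.

Before Friday I'll titrate the new CD25, set the gains to put the donor's populations back near their old positions, and save those settings. On the day, fresh singles and the PBMC control go on before any tumor. Tumor 9 gets a note recording the gain change, new antibody and recalculated matrix.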